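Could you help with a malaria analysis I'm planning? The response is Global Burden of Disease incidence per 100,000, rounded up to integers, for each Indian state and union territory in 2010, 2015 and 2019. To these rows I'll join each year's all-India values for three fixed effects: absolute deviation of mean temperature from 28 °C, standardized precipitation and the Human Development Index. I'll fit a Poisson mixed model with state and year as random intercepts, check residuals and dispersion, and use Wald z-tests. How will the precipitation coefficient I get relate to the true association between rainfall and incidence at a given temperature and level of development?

A precipitation coefficient responds to differences in precipitation between rows that the other predictors cannot explain. Here every state receives the same all-India value in a given year, so the roughly one hundred rows contain only three distinct sets of predictor values. Correlation among the predictors across states is therefore not the issue, since none varies across states at all.

The question becomes what else could produce the same three yearly levels. The intercept, temperature deviation, precipitation and development make four parameters for three points, so the design is exactly rank deficient. Any precipitation coefficient whatever can be offset by the other three to give identical fitted values. Adding states sharpens the yearly means but cannot break that tie. The software will either fail or drop a predictor, often the last one listed. If precipitation survives, its coefficient is no longer adjusted as intended and absorbs anything else that changed nationally, including bed nets, treatment and surveillance.

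The year random intercept might seem to protect against this, but the three remaining fixed parameters already fit the three yearly levels exactly. Its variance will be estimated at or near zero, leaving Wald errors that treat the states as independent evidence about national rainfall. If rainfall had no effect at all, the decline in malaria over the decade could still yield a sizeable, highly significant coefficient. Residual and dispersion checks would not reveal the cause.

The coefficient will thus have no dependable relation to the true conditional association, in either size or sign, because this design cannot identify it. The remedy is to join state-specific temperature, precipitation and development values for each year, preferably using every available year. State and year effects can then absorb stable geography and national trends, while rainfall is estimated from states' differing year-to-year changes, with errors allowing for overdispersion and repeated observations.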